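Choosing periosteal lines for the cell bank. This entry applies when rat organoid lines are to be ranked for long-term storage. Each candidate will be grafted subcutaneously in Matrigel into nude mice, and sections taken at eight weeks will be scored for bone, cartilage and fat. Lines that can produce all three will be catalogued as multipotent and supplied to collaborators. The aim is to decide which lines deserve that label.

1. Withhold the fat score until staining is complete. These grafts contain vacuoles that mimic adipocytes but are negative for perilipin and Oil Red O, so H&E could earn a line a false label.
2. Set aside fixed tissue for cryosections, avoiding lipid solvents, since extracted fat cannot be restored.
3. Process fatty marrow identically, so that a failed stain is recognizable.
4. Apply both stains to adjacent sections, using an antibody reactive with rat and mouse perilipin. Two positives identify adipocytes, lipid alone suggests oil cysts or necrosis, and two negatives with a working control mean non-adipocytic spaces. Review processing and repeat for perilipin alone or control failure.
5. Confirm rat origin with RT1a, because the host supplies most cavity cells.

Is this certain to settle the matter? No. It is a workable test for fat, but it may miss lipid, and it cannot confirm the likely explanation that negative spaces are leftover Matrigel. Award the fat lineage only for confirmed, donor-marked adipocytes, and otherwise enter "adipogenic potential not demonstrated."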